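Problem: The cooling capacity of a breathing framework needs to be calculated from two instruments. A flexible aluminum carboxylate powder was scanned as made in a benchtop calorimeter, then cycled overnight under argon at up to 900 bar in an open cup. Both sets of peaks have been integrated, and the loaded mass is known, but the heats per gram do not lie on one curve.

Treat the recovered powder as a new material, and remeasure it before merging the data. Gas entering flexible pores can, within hours and far below published collapse pressures, lastingly shift the transition by tens of kelvin and deactivate much of the mass, partly as a dense polymorph. Scan widely at ambient pressure and use that result as your reference. Quantify phases by diffraction above and below the transition. Report entropy change per total mass, and also divided by the active mass fraction, f = 1 − w(dense) − w(untransformed). Evidence covers only ZIF-4 in nitrogen, so test your pairing with increasing exposure times.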